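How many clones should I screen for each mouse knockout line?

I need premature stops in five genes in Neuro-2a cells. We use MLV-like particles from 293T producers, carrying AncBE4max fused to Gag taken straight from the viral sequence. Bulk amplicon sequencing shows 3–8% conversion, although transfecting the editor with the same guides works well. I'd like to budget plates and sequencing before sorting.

Test a fusion with human-optimized Gag codons before fixing your budget. Your percentages describe this formulation and may understate the editor severalfold. Because the editor is translated as part of Gag, native Gag codons can leave particles short of cargo.

Optimize for human cells, since your 293T producers make the protein. Preserve Gag's amino acids, the rest of the fusion and the separate helper. Produce both versions side by side, compare their Cas9-to-p30 ratios by ELISA, and run dose curves. Then measure all five loci at a matched dose. If cargo and editing climb together, sort from the recoded condition. Otherwise, check fusion expression when cargo is flat, or guide loading, release, repair and deaminase activity when only editing is flat. The evidence is narrow and gains differ by locus, so budget from your measurements.

For a 95% chance of at least one suitable clone, screen n = ln(0.05) / ln(1 − f), rounded up. Here f is the fraction of clones with every allele edited. Estimate it from a pilot sort, since bulk allele frequency doesn't give it directly.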